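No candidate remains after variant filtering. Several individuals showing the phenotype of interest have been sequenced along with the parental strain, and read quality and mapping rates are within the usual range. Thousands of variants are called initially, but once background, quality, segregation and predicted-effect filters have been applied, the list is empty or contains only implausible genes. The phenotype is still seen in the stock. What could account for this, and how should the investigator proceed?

Most likely the causal mutation was filtered out or never called. I would map it before sequencing more individuals. In order of likelihood:

1. The filters are too strict. One misclassified individual or poorly covered site can eliminate the true variant. Allow one mismatch and missing genotypes, reconsider dominance, and check whether the parent carries a recessive allele heterozygously.
2. The lesion is structural. Small-variant callers miss transposon insertions, large deletions and rearrangements. Run structural and insertion callers, and inspect coverage and clipped reads.
3. The effect was misjudged. Restore promoter, UTR, intronic and synonymous variants, and keep the implausible genes if they cosegregate.
4. The sequence is absent from the reference or repetitive. Assemble unmapped reads or use a closer reference.
5. The genetic model is wrong. Check sample identity from the genotypes, and use reciprocal crosses to look for multiple loci or cytoplasmic inheritance.

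The quickest discriminator is to count the variants surviving each filter, then plot allele frequencies along the chromosomes without the effect filter. A region shared by affected individuals shows where to inspect alignments by eye against the parent.

If no region emerges, cross to a polymorphic strain and sequence pools of about 50 affected and 50 unaffected progeny. Use long reads if the interval still looks empty, then confirm by rescue or an independent allele.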